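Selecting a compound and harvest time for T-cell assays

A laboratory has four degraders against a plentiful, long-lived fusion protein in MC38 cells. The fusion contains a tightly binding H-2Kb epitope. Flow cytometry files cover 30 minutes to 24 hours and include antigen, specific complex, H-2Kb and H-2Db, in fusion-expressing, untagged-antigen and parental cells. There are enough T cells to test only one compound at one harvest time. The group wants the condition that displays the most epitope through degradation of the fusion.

Rank conditions by the background-subtracted specific signal. A ranking based on complex per total H-2Kb can pick the wrong compound, as can a rule excluding anything that raises that total. Because peptides can limit class I export and stability, an effective degrader may add H-2Kb molecules to the surface. Either shortcut would penalize it for working.

For each compound and time, subtract the matching stained parental value. Calculate treated/vehicle and the degrader-dependent percentage, 100 × (1 − vehicle/treated).

Next, decide which conditions qualify. The fusion should fall, while untagged antigen and its presentation remain unchanged. Accept an H-2Kb rise if H-2Db and parental cells stay flat. Set aside compounds that raise class I in parental cells. Where both allotypes rise only in expressing cells, investigate additional epitopes or target loss. Flat totals are also acceptable, since the rise is sparsely documented and has no established size.

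Take the qualifying condition with the highest specific signal into the T-cell assay. Its peak may lie near two hours, because presentation can fade once the stored antigen is spent.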